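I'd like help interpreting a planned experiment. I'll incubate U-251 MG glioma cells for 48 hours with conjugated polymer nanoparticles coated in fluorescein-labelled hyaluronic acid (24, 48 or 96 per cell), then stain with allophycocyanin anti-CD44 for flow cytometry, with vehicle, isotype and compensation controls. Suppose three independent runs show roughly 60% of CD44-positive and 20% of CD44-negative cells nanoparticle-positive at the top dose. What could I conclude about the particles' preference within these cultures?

My first thought is that a long-propagated line may not behave like a patient's tumour. That could matter greatly for a clinical claim, but the comparison here is between cells sharing a dish, so it cannot undo a preference within these cultures.

I also wonder whether 48 hours with hyaluronic acid could mask or internalize CD44 before staining. That would move particle-bearing cells into the negative gate, tending to shrink the difference. With so few particles per cell against an abundant receptor, I expect little effect, and the vehicle sample would reveal a large shift.

Finally, U-251 cells are mostly CD44-positive, so I would make sure the small negative gate holds intact, live, single cells. Debris would have to make up about two thirds of that gate to turn a true 60% into 20%, which is unlikely with ordinary gating.

I would conclude that the particles preferentially associate with CD44-positive cells in these cultures, which are about three times as likely to be labelled at the top dose. The preference is not exclusive, since a fifth of negative cells are labelled too. Showing that CD44 itself mediates it would take blockade or knockdown, and distinguishing uptake from surface binding would take imaging or quenching.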